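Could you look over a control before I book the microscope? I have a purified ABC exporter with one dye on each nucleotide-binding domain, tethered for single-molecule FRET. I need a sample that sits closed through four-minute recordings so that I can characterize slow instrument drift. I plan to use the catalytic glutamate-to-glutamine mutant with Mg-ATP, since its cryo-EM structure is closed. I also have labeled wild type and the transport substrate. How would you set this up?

That structure shows that closure is common, but the mutant may still reopen as quickly as wild type. Test two candidates, the mutant and wild type with 1 mM orthovanadate, alongside untreated wild type. Give all three 5 mM Mg-ATP and saturating substrate throughout. Vanadate leaves some transporters mostly open, so measure both closed occupancy and closed dwell time, using dim illumination to record beyond the untreated dwell. Correct for bleaching with 1/τ_closed = 1/τ_observed − k_bleach. Accept only a candidate that clearly outlasts untreated protein. Keeping half closed for four minutes requires about 350 seconds.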